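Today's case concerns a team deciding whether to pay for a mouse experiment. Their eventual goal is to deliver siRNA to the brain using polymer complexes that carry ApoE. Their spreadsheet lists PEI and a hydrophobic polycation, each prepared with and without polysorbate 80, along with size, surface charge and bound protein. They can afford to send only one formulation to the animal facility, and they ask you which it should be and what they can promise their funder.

A quick ranking would pick the formulation with the most ApoE, and could send a dud into the mice. Polysorbate boosts protein binding, just as on solid particles, yet it can stop polyplexes entering cells. Nothing in that spreadsheet would expose the loss.

Send the team back to culture. Have them coat surfactant-free complexes with ApoE alone, at 12.5 µg/mL for one room-temperature hour. After 24 hours on cells in serum-free medium, they should quench external fluorescence with trypan blue and run cytometry against free siRNA and volume-matched uncoated controls. Then they should measure silencing and nominate whichever formulation delivers. The hydrophobic carrier will probably gain substantially from coating and PEI barely, but that pattern has a slim basis, so their own cells must confirm it.

And the funder? Promise only a test. Even a coating that helps in a dish may add nothing in the brain, so include uncoated particles and examine lung, spleen and liver. Adsorbed ApoE may come off in blood. Attaching it covalently is sensible, but remains untested.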